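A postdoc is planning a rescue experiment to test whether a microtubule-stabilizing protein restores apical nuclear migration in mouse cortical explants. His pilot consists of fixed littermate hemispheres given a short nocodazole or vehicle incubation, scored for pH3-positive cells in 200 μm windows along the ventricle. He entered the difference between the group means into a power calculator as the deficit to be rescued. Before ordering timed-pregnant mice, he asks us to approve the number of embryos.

Hold the order until the pilot's effect size has been corrected for apical expansion. A short nocodazole exposure can leave the wall thinner and the ventricular surface some 20–30% longer. A fixed window then holds about 20% fewer mitoses even if every nucleus arrives on time. His calculation may therefore target a migration defect that is much smaller than he thinks, or absent.

The existing sections will do. He should trace the apical contour between matched anatomical landmarks, take s as treated length divided by littermate control length, and multiply every treated density by s. Evidence for the expansion is mixed across laboratories, so he must measure it himself. He should also inspect endfoot areas en face, because equal spreading in both directions calls for s² in fixed-thickness sections.

He can then rerun the calculation on the remaining difference, across the plausible range of s. If little remains, live nuclear tracking would be a better use of the animals. Any rescue group will need its own s, since merely preserving tissue shape would look like restored migration.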